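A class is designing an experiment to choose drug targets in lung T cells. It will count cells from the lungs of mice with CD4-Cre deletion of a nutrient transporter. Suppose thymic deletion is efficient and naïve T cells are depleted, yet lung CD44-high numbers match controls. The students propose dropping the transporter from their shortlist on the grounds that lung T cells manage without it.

Undeleted cells can fill the CD44-high compartment in CD4-Cre knockouts.

**1. Do normal counts justify dropping the target?**

No. Neither counts nor thymic deletion establishes these cells' genotype. How much escape occurs in lung is unknown, so test it.

**2. What should the students measure?**

They should sort lung naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages at the study age, then distinguish floxed from deleted alleles by genomic PCR.

**3. What if undeleted cells dominate?**

They should conclude that mutants fail to persist or compete, and keep the transporter shortlisted.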